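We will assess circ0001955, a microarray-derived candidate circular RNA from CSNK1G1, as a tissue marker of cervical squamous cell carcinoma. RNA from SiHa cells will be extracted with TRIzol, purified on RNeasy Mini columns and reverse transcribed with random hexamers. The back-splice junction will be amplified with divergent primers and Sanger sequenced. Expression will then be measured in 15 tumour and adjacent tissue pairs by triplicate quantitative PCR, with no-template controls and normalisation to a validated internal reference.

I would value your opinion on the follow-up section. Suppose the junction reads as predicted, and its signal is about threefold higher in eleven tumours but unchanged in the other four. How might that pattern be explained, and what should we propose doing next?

A head-to-tail junction can arise without a circle. TRIzol and silica columns can carry over some DNA, but a false product would require a rearrangement that reproduces the exact exon junction, which is unlikely. Trans-splicing, or template switching by reverse transcriptase, is possible, but ordinary back-splicing explains a precise junction at canonical splice sites far more readily.

Random-primed reverse transcription can also copy a circle repeatedly, inflating its apparent abundance. This should affect tumour and adjacent RNA similarly, so it is unlikely to create a threefold difference.

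The likeliest reading is therefore a real increase in most tumours, through greater CSNK1G1 transcription, more back-splicing or a larger share of expressing epithelial cells. The four unchanged pairs could reflect biological heterogeneity, low tumour content or already abnormal adjacent tissue.

The follow-up should confirm circularity by RNase R resistance relative to linear CSNK1G1, with genomic DNA and no-reverse-transcriptase controls. Linear CSNK1G1 should be measured in the same pairs, tumour content reviewed, and the signal localised by junction-specific in situ hybridisation. A larger independent cohort, including normal cervix and precancerous lesions, with HPV type and stage recorded, should then establish sensitivity and specificity, since eleven of fifteen supports a candidate marker only.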